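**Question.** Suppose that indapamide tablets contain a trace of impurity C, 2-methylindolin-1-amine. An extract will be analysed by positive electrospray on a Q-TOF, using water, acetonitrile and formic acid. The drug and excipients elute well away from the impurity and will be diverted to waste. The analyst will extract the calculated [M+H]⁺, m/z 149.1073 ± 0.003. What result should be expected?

**Model answer.** Ion suppression by the tablet's main ingredients is the obvious worry, but they elute elsewhere.

More important is the assumption that a fragile molecule will survive measurement unchanged. Analytical steps can convert susceptible material, so that the original is undercounted and something else seems present. In PCR of the plant messenger bZIP60, entirely unspliced template gives a small peak of spliced size, probably because hairpins disturb copying.

Here the susceptible material is an easily oxidised N-aminoindoline, which can lose two hydrogens, plausibly in the source. Expect a weak or missing peak, and possibly a false negative.

On limited evidence, impurity C appears mainly as [M+H−2H]⁺. The analyst should extract 147.0917 ± 0.003 as the primary trace, confirm that choice with a fresh standard, and use 149.1073 only as support. Because protonated 2-methylindol-1-amine, an oxidation product, has exactly the formula of the lighter ion, a peak should be assigned by its retention time, ideally against standards of both compounds.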